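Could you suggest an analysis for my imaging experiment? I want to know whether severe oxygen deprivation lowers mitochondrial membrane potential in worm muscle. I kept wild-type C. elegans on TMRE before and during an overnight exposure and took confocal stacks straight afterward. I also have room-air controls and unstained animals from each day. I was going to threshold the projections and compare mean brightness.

The most important change is to remove bright puncta before measuring. Severe hypoxia produces mitochondrial protein aggregates, even in wild-type worms, and TMRE stains them. Projections and thresholds favor these spots, so your treated animals could look well polarized despite having lost potential.

Use unsaturated, in-focus slices, and subtract a constant background taken from your unstained animals. Outline muscle mitochondria generously so that dim ones stay in. Next, detect compact spots brighter than the adjoining mitochondrion, tuning the detector against blinded hand annotations and fixing its settings for both groups. Expand each spot by about one optical resolution width and cut it out of the mask.

Take the median of the remaining pixels for each worm and normalize it to that day's room-air controls. Report puncta per field and the excluded area fraction separately.

The size of the bias has not been measured, so compare your result with and without exclusion. Also check the detector in an aggregate reporter strain, and confirm that FCCP collapses the signal you keep.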